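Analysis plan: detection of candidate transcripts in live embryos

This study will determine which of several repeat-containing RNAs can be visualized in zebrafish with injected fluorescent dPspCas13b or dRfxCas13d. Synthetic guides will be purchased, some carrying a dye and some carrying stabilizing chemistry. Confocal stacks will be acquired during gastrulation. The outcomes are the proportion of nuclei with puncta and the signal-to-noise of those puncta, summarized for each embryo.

Pooling guides without regard to modification position could classify a transcript as undetectable when the reagent was at fault. Cas13 depends on recognizing its direct repeat, and a repeat-end Cy3 can leave dPspCas13b unable to label. Spacer-end modification generally improves contrast.

1. Before ordering, we will map each guide's orientation. Modifications will go only on the free spacer end, meaning 5′ for PspCas13b and 3′ for RfxCas13d. All repeats will remain native.

2. Dye-free guides will carry 2′-O-methyl phosphorothioate on three terminal spacer nucleotides. Fluorescent PspCas13b guides will carry 5′ Cy3.

3. Each design will be run with unmodified and non-targeting controls. Support for this placement comes from small samples, so these controls will test its benefit locally.

4. We will count nuclear puncta in the protein channel, disregard large nucleolar aggregates and require confirmation by single-molecule FISH. Cy3 will serve only as evidence of delivery.

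5. No target or ortholog will be declared unsuccessful until a spacer-modified guide has been tried and concentrations have been titrated. Any guide with an altered repeat will be analyzed separately.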